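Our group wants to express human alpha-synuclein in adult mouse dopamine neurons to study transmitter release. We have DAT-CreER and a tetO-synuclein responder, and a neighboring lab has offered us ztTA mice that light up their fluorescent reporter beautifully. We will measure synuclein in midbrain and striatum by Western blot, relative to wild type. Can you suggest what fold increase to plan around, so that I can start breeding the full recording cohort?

Test the complete three-allele combination in a few animals first, and include no expression among the outcomes you plan for. Your neighbors' fluorescence shows that ztTA works with their driver and responder. It cannot supply a fold estimate for yours, because one failed step silences the whole chain.

With neuronal CreER and tetO-APP, ztTA can be silent despite its strong promoter, while ROSA-LNL-tTA roughly doubles or triples total protein. I would therefore begin with ROSA-LNL-tTA, adding ztTA in parallel if cages allow. The evidence is slim and concerns APP, so neither the ranking nor the level is assured for synuclein.

Use around four mice per condition, covering wild type, responder alone, converter with responder, and triples with and without tamoxifen. Dissect two weeks after induction. Look for the transgene with a human-specific synuclein antibody and a positive lysate. Next, use an antibody recognizing both species, normalize to loading, and divide by the wild-type mean.

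If the human band is missing, examine cassette excision and tTA RNA in midbrain, or change converters, before breeding for recordings.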